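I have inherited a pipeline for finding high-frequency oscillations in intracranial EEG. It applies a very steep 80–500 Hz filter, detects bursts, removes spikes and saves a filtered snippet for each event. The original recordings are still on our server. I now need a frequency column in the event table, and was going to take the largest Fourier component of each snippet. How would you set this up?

Keep the timestamps, but fetch the originals. A short 65 Hz burst contains energy above 80 Hz, which even a perfect filter would pass. Your snippet holds only that remnant, so its largest component would give a convincing but false ripple frequency. Around a fifth of events could be affected, though that figure is loosely established and you should check yours.

For each timestamp, run a Stockwell transform on one second of raw data and take the spectrum at the maximum of the snippet's Hilbert envelope. Search from 60 to 500 Hz, dealing with line noise first if your mains is 60 Hz. Starting at 80 Hz would repeat the mistake even on raw data. Accept peaks that a clear trough separates from slower activity, and treat any above 500 Hz as possible artifacts.

Beside the frequency column, add a label: gamma under 80 Hz, ripple from 80 Hz, and fast ripple from 250 Hz. Tally each separately. Finally, plot each patient's frequencies. If they bunch at 60 Hz, extend the search downward as line noise allows.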